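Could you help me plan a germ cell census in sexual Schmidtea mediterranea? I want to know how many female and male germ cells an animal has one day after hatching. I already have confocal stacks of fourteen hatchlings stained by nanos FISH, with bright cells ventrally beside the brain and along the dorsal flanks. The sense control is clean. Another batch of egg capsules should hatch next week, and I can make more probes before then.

The most important change is to add a piwi-1 probe and count cells expressing both genes. At this age, around 60% of the nanos-positive cells beside the brain lack piwi-1 and are probably somatic. Your current stain therefore overstates female numbers about 2.5-fold, while male numbers are unaffected. The extra cells truly express nanos, so a sense control cannot flag them.

1. Fix the new hatchlings at one day old. Label nanos and piwi-1 in separate channels, with DAPI. You need both because piwi-1 also labels neoblasts.

2. Acquire confocal stacks of the anteroventral (female) and dorsolateral (male) regions. Score them separately and leave out the eyes.

3. Check detection before excluding anything. Neoblasts at the scoring depth should be clear, and nearly all dorsolateral nanos-positive cells should show piwi-1. If not, troubleshoot the piwi-1 stain.

4. Assess each channel on its own, then accept cells only where both signals surround one nucleus in individual sections. A projection can lay a neoblast over an unrelated cell.

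5. Report double-positive cells per animal for each region. List cells with nanos but no piwi-1 outside that total.

6. Include klf4l only if you want subpopulations. It labels nearly all male germ cells but only a little over half the female ones. Accepting either klf4l or nanos keeps the overcount. Cells positive for klf4l should show piwi-1, which gives you another staining check.

7. Salvage your fourteen animals by multiplying each regional count by the double-positive fraction from the new batch, estimating uncertainty across animals. Until then, use 0.4 for female and 1.0 for male counts, and call the results estimates.

Those defaults rest on thin evidence, so prefer your own fractions, and do not carry 0.4 to other ages, asexual animals or other species. The excluded cells might be neurons, but only their position suggests it.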